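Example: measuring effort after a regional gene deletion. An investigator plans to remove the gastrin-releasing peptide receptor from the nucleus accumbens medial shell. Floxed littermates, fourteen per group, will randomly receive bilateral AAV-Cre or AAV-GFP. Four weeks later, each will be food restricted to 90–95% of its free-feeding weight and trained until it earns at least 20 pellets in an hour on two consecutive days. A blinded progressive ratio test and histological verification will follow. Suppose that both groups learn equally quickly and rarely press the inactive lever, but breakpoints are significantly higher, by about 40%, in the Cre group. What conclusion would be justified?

Breakpoint measures how much work an animal will do for a reward, and it is sensitive to hunger. If the Cre mice lost more weight under restriction, they might press more for that reason alone. Here, however, each mouse is held at 90–95% of its own free-feeding weight, with restriction beginning four weeks after injection. A 40% difference would probably require a substantial, systematic gap in deprivation, and this narrow, individually set range leaves little room for one. Equal learning rates also give no hint of unequal hunger.

A second possibility is that the deletion makes mice generally more active or indiscriminate in their pressing. Progressive ratios demand increasingly long runs of responses, so a 40% higher breakpoint requires many additional presses on the correct lever. Nonspecific activity on that scale should also appear on the inactive lever, which both groups rarely press. Training to a common criterion at the same speed likewise argues against a difference in task mastery.

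Random allocation of littermates and matched viral surgery make the deletion the most reasonable explanation. Provided that histology confirms receptor loss in an otherwise intact medial shell, the justified conclusion is that removing the gastrin-releasing peptide receptor there increases willingness to work for food under mild restriction, without evidently affecting acquisition of the task. This suggests that signalling through the receptor in this region normally restrains effort for food reward.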